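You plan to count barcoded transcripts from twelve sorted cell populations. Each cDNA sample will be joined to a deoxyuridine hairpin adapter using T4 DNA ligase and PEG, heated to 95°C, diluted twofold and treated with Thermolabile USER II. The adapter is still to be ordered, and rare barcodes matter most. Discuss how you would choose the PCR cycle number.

Model answer: The cycle number depends on usable template, which here comes from an enzyme working among another reaction's leftovers. Accompanying substances can stifle an enzyme, and scarce targets vanish first. Sheep nasal extracts, for example, can inhibit PCR so strongly, possibly through background DNA, that diluting them reveals more mycoplasma carriers.

In this plan, unopened hairpins will amplify poorly and rare barcodes will seem absent. Extra cycles are unlikely to restore them, and twofold dilution does not rescue cleavage.

USER II opens only about one ligated molecule in ten in the heated mixture, despite cutting almost all free adapter in ligation buffer. The cause is unidentified. I would order the deoxyuridine in the stem, where cleavage exceeds that in the loop, and column-purify before digesting with 2 U in fresh CutSmart for 15 minutes at 37°C. Losing about 9% buys about 86% cleavage, or roughly eightfold more template. After a second column, I would titrate cycles on that material and use the fewest that give enough library.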